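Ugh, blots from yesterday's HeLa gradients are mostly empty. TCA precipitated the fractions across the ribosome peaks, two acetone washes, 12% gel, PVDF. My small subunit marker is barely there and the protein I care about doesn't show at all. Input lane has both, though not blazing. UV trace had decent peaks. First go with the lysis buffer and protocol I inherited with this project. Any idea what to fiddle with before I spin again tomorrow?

My bet is that you're losing material at the TCA step. Decent UV peaks mean the ribosomes were there, but dilute protein precipitates poorly from sucrose, and modest input bands leave little room for loss.

Dilute each fraction threefold, add sodium deoxycholate to 0.02% as a carrier, then add TCA to 10-15%. Leave on ice for an hour and spin at top speed for 30 minutes at 4°C. Wash with cold acetone, dry only briefly, and heat in 20 µl of sample buffer, rinsing the tube wall. If it turns yellow, add a little Tris base. Load the lot.

Before spinning, Ponceau stain yesterday's membrane. Ribosome fractions should show a ladder at roughly 10-50 kDa. If they do, work on the antibodies and exposure. If not, dilute some input into sucrose, precipitate it, and run it beside the same amount loaded directly. A weaker precipitated lane confirms the loss, and methanol/chloroform is a good fallback.

Tomorrow, load two to three times more lysate and blot the top fractions too, since your protein may be free or falling off. If it's up there, check the inherited buffer against the usual 100 mM KCl and 5-10 mM magnesium, without EDTA, before trying lower salt or mild crosslinking. If your marker is RPS10, excess EDTA could send that to the top too by stripping it off the small subunit.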